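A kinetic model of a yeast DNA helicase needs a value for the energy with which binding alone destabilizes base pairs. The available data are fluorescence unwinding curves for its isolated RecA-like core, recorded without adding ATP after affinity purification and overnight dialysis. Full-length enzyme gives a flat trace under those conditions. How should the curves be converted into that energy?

Observed opening reflects binding plus any fueled activity, and total fuel equals added ATP plus whatever accompanies the protein. Omitting ATP removes only the first supply. The flat full-length trace cannot exclude the second, since a core may retain more nucleotide, although evidence for this is sparse.

Adenine absorbs strongly at 260 nm, so compare both constructs' A260/A280 with the clean value of roughly 0.6. Extend dialysis until the core levels off there, then record concentration-matched curves before and after treatment, with and without ATP. If opening vanishes and ATP rescues it, the original curves cannot supply your binding energy.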